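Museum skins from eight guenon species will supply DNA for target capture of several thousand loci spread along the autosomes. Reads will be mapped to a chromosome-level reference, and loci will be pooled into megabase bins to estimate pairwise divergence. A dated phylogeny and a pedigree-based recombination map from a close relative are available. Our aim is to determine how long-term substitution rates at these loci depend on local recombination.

Analyze the central half of each chromosome alongside the full set of bins, and report the two answers separately. Captured loci are subject to the same regional forces as continuous sequence. Near the tips, heavy recombination can accompany faster substitution, probably in part through GC-biased gene conversion. Leaving those bins out can change the direction of the relationship as well as its strength.

Begin by mapping divergence along each chromosome, from young splits to old. Where the tips lift progressively, compute each pair's covariance with recombination for both sets of bins, trying several boundaries near the upturn. Do not trim where the fast bins lie elsewhere. Regress covariance on split age, and resample genomic blocks jointly across pairs for uncertainty.

If central covariance is below zero and sinks with age, higher-recombination interior bins are substituting more slowly, as more effective purifying selection would predict. Before offering that interpretation, examine exon density, GC content and ancestral diversity, and acknowledge that mutation rates may vary. The reversal has limited and conflicting support, so verify it chromosome by chromosome.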